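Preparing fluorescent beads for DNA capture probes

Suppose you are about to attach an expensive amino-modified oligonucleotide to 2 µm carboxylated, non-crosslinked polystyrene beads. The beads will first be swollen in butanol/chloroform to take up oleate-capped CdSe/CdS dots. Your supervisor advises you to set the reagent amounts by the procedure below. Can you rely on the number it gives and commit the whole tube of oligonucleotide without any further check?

No. You can rely on this procedure for small-amine capacity, but how closely that predicts DNA attachment is unproven, so the oligonucleotide needs a pilot reaction.

The advice itself is sound. Swelling these dots into these beads leaves them at the surface and takes away about two-thirds of the small-amine coupling. The titrated carboxyl count moves in the opposite direction, so both titration and the starting beads promise too much.

1. Take 5 mg of the dot-loaded batch intended for the probes. This choice matters most, because a sample taken before loading cannot show the loss.
2. Treat it with excess EDC/sulfo-NHS in pH 5 MES for 1 hour, to turn reachable carboxyls into amine-reactive esters.
3. Incubate overnight with 0.2 µmol of N-APPA in pH 8 phosphate. This amine carries a pyridyl disulfide, so each coupled molecule brings a releasable tag.
4. Wash well, since leftover free reporter would be counted as bound.
5. Add 4 mM TCEP in a known volume and leave for 45 minutes. Cutting the disulfide frees one 2-thiopyridone per reporter.
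6. Spin down the beads and read the supernatant at 343 nm against a reagent blank. Removing the beads keeps their scattering and absorbance out of the reading.
7. Calculate nmol/mg as 125 × absorbance × volume in mL ÷ bead mass in mg. The factor follows from ε = 8,000 M⁻¹cm⁻¹ and a 1 cm path.
8. Repeat with more N-APPA until the result stops rising. The starting dose can report no more than 40 nmol/mg, and the beads must be what limits the signal.
9. Use that capacity to plan a small DNA coupling, and measure how much probe attaches. A long, charged strand may behave differently from the reporter.

Keep the rest of the oligonucleotide frozen until the pilot gives enough probe per bead, then scale up those conditions on the same batch.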